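A leaf patch that should die on recognizing a fungal protein can stay green when the protein's long predicted secretion signal is cut off. The cut possibly removes residues needed for stability or recognition as well, and a true target gets rejected.

In antibody mapping, a mutation that restores one sugar to a viral coat protein is meant to exclude antibodies against the bare spot. It excludes those against an adjacent site too, exaggerating the response to the spot. Both edits reach beyond their purpose, yet are read as if they had not.

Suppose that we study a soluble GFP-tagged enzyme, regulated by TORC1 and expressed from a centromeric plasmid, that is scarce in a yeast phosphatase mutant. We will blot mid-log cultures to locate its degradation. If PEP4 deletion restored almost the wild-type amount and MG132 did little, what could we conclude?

The deletion is our edit, and vacuolar digestion is its intended target. The equivalent of the lost residues or adjacent site may be nutrient-dependent phosphorylation that triggers the enzyme's destruction. This link is untested, and would run through metabolism, so a smaller edit that still inactivated Pep4 would not avoid it. Ignoring it risks overstating the vacuole's direct role.

Rescue this strong can occur without detectable vacuolar entry. Conclude only that loss requires Pep4, directly or indirectly, and proceed as follows.

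1. Image wild type, both single mutants and the double with CMAC, measuring vacuole and cytoplasm separately.
2. In the mutant retaining Pep4, seek luminal fluorescence and free GFP near 27 kDa. Use a tagged, endocytosed transporter as a positive control.
3. Compare mobility with and without phosphatase treatment. Suspect an upstream effect if rescue reduces phosphorylation.
4. Report vacuolar degradation only when vacuolar accumulation and Pep4-dependent GFP release accompany rescue.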